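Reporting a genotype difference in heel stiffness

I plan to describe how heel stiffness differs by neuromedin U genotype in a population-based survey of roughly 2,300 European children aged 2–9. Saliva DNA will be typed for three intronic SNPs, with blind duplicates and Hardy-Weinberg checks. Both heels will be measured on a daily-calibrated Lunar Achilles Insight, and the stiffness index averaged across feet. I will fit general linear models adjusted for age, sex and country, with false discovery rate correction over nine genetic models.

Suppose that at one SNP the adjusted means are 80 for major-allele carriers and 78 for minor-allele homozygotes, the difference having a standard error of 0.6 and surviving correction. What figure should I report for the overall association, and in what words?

If the reported figure later proved wrong despite clean duplicates, Hardy-Weinberg checks and calibration, the cause would probably lie in something those controls cannot see. One candidate is ancestry within countries. Country adjustment removes the broad geographic differences, however, and the remainder would need to be large. A subgroup differing by ten stiffness units would have to be twenty percentage points more common among minor-allele homozygotes to create the whole gap, which is unlikely.

Another is poor positioning of small heels, which calibration on a phantom would miss. This adds noise and age-related error, but age is adjusted for, and operators have no reason to position children differently by genotype.

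The last is selection of the best of nine models, which tends to inflate an estimate even after the significance test is corrected. Here the difference is about 3.3 standard errors, with p near 0.001, or below 0.01 even after multiplying by nine. Some overestimation is possible, so the selection should be disclosed, but the observed contrast remains the figure to give.

The figure to report is 2 stiffness index units, with a 95% confidence interval of about 0.8 to 3.2. Suitable wording is: "Children homozygous for the minor allele had a mean heel stiffness index 2.0 units (about 2.5%) lower than major-allele carriers (78 versus 80; 95% CI for the difference, 0.8 to 3.2), adjusted for age, sex and country. The association remained significant after false discovery rate correction across nine models." This describes a modest recessive association, without implying a per-allele effect or causation.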